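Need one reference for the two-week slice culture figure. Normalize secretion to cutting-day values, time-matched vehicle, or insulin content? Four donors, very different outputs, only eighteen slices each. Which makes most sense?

Use time-matched vehicle from the same donor, assuming the figure is about a treatment effect. It accounts for both the differences between donors and the drift over two weeks. Slicing can temporarily blunt the glucose response, so cutting-day values tend to flatter later time points, while insulin content requires sacrificing the slice and can itself change with culture or treatment.

With one treatment and terminal measurements, I'd use three vehicle and three treated slices at each of days 1, 7 and 14. If day 14 is the real question, drop day 7 and put those six slices there. Assign neighboring slices to opposite groups, because islet abundance varies considerably through a block.

Divide the treated mean by the vehicle mean for each donor and day, then plot all four donors on a log axis with their geometric mean. Analyze the log ratios with donor as the replicate, emphasizing effect size and consistency. Put raw basal and stimulated secretion in the supplement, since a failing vehicle group can make an unchanged treated group look improved.

The exception is a figure about how well the culture preserves function, because vehicle normalization would erase that trend. In that case, use percentage of insulin content and show content alongside it. Take each donor's baseline after about 24 hours of recovery in well-oxygenated culture, counting from arrival for shipped slices, since transport probably blunts the response too. Either way, freeze an acid ethanol extract of every finished slice, so you can check whether an outlier simply had few islets.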